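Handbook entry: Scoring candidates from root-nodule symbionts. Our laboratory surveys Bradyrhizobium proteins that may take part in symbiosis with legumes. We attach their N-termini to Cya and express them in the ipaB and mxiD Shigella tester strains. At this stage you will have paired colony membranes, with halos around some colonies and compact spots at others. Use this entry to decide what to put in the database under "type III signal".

The natural first move is to enter halos as positive and compact spots as negative. Only an ipaB-specific halo settles an entry, because colonies can miss real secretion.

1. Grow every other fusion to exponential phase in liquid, in both strains. Even a completely halo-free construct may be secreted.
2. Blot pellets and supernatants for Cya, concentrating supernatants about 25-fold relative to pellets, because released protein is dilute.
3. Reprobe each construct. Pellet-only cAMP receptor protein excludes lysis, and IpaD in the ipaB supernatant confirms working secretion.
4. Compute (S/c)/(S/c + P), because very high expression alone can produce a supernatant trace. S and P are unsaturated supernatant and pellet intensities, and c is their lanes' supernatant-to-pellet culture-volume ratio.
5. Run known secreted and nonsecreted fusions alongside, since no cutoff is established. Include cytosolic Bradyrhizobium fusions to check false positives.
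6. Enter "signal" for a clear ipaB-only share, and "no signal" for absence or a trace despite very high expression. Use "unresolved" for failed expression, failed controls or mxiD release, which prevent interpretation.
7. Name the assay, since recognition by Shigella does not demonstrate delivery into roots.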